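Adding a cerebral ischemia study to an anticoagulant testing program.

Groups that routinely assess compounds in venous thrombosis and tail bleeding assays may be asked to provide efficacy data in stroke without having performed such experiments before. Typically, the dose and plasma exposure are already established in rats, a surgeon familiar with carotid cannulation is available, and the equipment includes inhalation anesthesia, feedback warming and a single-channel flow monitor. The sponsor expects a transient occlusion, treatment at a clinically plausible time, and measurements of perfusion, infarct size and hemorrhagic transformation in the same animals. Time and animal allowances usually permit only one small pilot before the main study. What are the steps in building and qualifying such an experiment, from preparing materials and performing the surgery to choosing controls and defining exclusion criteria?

Use intraluminal filament occlusion in the rat strain with established exposure, since it gives timed reperfusion and suits a carotid surgeon. For 280 to 320 g animals, buy silicone-coated 4-0 filaments with tips around 0.37 to 0.39 mm, and practice on cadavers.

Under isoflurane, with analgesia and temperature at 37°C, fix the probe over thinned skull, 2 mm behind and 5 mm lateral to bregma. Advance the filament through the external carotid stump until flow falls, about 18 to 20 mm from the bifurcation. Withdraw at 90 minutes and record for another 30. Avoid heparinized flushes.

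Pilot eight to ten rats, seeking about 80% successful occlusions and mortality below 20%. Check reflow too, since withdrawal alone can restore most flow and hide a perfusion benefit. If it does, make infarct size primary. Collagen-coated filaments can leave a lasting deficit in mice, probably by activating platelets, but would need their own pilot for rats and anticoagulants.

Size the main study from the pilot's variability, typically 12 to 15 per group. Randomize to vehicle or compound at reperfusion, blind all assessments, and include a few shams. If hemorrhage is rare, add a delayed tPA or hyperglycemic group to show you can detect it.

Predefine exclusions as a flow drop under 70% or perforation, judged before dosing. Report poor reflow, later deaths and bleeds as outcomes.

At 24 hours, score deficits, sample plasma and perfuse with saline. Photograph 2 mm slices for hemorrhage before TTC staining, then calculate edema-corrected infarct volume.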